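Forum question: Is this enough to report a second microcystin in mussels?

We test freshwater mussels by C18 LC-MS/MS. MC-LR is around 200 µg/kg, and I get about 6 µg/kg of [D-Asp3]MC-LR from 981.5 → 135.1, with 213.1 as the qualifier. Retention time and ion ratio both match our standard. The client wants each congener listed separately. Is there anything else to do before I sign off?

Best answer: Your analyte is only 3% of the MC-LR. MC-LR can be accompanied by isomers that lack an Adda backbone methyl, coelute with [D-Asp3]MC-LR and also give 135.1 and 213.1. They can inflate your result while passing both checks.

Rerun the extract and standards using fragments that locate the missing methyl. Quantify on 981.5 → 539.3 and qualify on 375.2, confirming separation from [Dha7]MC-LR, which shares 539.3. Also monitor 553.3, 361.2 and 585.3, since coincident peaks under your analyte indicate those isomers. Their typical abundance is uncertain, so check the mussel extract itself.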